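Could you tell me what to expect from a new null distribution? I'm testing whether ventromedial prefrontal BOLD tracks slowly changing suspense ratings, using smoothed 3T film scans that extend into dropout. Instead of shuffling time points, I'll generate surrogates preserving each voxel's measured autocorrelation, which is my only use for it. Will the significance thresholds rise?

Your autocorrelations come from unevenly recorded tissue, and a measure with an incidental contributor misleads when read as pure biology. Short peptides overstate protein splicing by proteasomes in that way, probably owing to their larger share of end fragments.

In your region, voxels with low temporal signal-to-noise ratio can mimic long neural timescales. The evidence is mixed, and anyone claiming slow neurons should check for that dependence.

You, however, attribute the persistence to nothing. Slow noise encourages chance correlations just as slow neural activity does, so your surrogates should retain both. Expect higher thresholds than shuffling gives, especially in the slowest voxels, and use the autocorrelations as measured, without adjusting them for signal quality.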